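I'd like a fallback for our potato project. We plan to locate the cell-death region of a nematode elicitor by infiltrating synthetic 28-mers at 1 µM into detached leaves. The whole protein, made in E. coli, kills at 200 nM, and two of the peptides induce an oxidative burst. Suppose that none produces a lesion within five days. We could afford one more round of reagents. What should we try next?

All your negatives would have one thing in common, which is that each sequence was offered as a short, unattached chain. If that form is itself the limitation, testing more of the same repeats the failure. A detached piece can retain enough function for one response and too little for another, probably for reasons of lifetime or folding.

You might then decide that death needs the whole protein, and abandon the two peptides that point to the right place. Certain fungal elicitor segments give a burst but no lesion when free, yet kill at 1 µM when fused to a carrier. Whether a nematode elicitor does this in potato is an open question, but it can be tested directly. Higher doses or capped ends are more of a gamble, as neither is known to restore killing.

Spend the round on His-tagged maltose-binding protein (MBP) fusions. Make each burst-inducing 28-mer exactly, and also with four native residues added at each end. Purify on nickel and keep the carrier attached. Infiltrate at 1 µM beside the leftover peptides, with identically purified MBP and a full-length fusion on each leaf, and score on days two to five in three independent runs.

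If an exact fusion kills where its peptide doesn't, format explains the negative. If only the extended fusion kills, the flanks matter, provided that the shorter insert is intact by mass. In either case, continue trimming in fusions for death, and keep peptides for measuring the burst.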